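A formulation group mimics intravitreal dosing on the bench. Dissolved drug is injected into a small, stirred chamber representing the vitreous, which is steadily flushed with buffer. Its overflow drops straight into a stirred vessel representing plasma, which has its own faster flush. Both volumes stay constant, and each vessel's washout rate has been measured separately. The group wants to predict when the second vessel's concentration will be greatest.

These concentrations arise from two successive dilutions. Stirring makes each vessel lose a constant fraction of its contents per unit time. For amount A in the first chamber, with washout rate k1 and dose D, this gives A = D·exp(−k1·t).

The next question is whether departure from one vessel equals arrival in the other. In a living eye, drug may pass through a slow intermediate stage, calling for a transit compartment. Findings on that are mixed, so animal work should check with early and late plasma samples. Here the overflow falls straight into the receiver, leaving nowhere for drug to wait. Ordinary direct transfer is correct.

For receiver amount C, volume V and washout rate k5,

dC/dt = k1·A − k5·C.

Integrating from C = 0 yields

C/V = D·k1·[exp(−k1·t) − exp(−k5·t)]/[V·(k5 − k1)].

The derivative vanishes at

Tmax = ln(k5/k1)/(k5 − k1).

Insert the two measured rates, and collect samples on either side of that time to verify it. No additional rate needs fitting.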